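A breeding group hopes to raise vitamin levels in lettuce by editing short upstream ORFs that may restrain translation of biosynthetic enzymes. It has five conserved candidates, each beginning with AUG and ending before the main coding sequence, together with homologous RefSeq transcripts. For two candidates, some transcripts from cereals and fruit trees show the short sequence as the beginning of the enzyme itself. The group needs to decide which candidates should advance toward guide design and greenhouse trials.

Keep both of those candidates in consideration until their fused fractions have been compared with those of known regulators. Alternative splicing can join a true regulatory upstream ORF to its enzyme in around one homologous transcript in four, even among distant plants. Dropping every candidate with such hits could discard the best editing target.

For each candidate, take at least ten transcripts matching both the upstream ORF and the enzyme, with the enzyme match in frame in the largest ORF. Count those whose upstream match falls inside that ORF in any frame, and divide by the total. Set aside values of 0.3 or more, after confirming that established plant regulators pass in the same database release. Treat values slightly lower as undecided, since this boundary has no measured error rate.

Check the survivors for peptide conservation across at least three orders. Before committing greenhouse space, compare each native leader in a reporter with one whose conserved region is frameshifted but whose start and stop are preserved. Greater normalized activity per reporter mRNA in the mutant supports advancing that target, while an unchanged signal leaves conditional regulation possible.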